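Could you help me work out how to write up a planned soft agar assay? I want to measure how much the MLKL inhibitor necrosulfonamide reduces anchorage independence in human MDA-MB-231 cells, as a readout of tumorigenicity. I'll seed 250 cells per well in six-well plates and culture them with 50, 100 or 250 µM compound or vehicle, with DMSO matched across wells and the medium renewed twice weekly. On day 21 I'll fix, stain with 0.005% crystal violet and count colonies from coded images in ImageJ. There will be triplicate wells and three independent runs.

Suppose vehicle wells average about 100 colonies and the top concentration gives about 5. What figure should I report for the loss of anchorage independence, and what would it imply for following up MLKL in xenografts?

The arithmetic gives 1 − 5/100, or 95% fewer colonies, but a colony also fails to appear if its founder dies or stops dividing. Necrosulfonamide blocks human MLKL at roughly 1 µM or less, so your doses are about 50 to 250 times what is needed. It is a cysteine-reactive electrophile with other targets, including gasdermin D, and you would replenish it for three weeks over very few cells. Even a halved division rate could leave most colonies too small to count, so general toxicity could easily explain the entire effect. Matched DMSO does not control for this.

The compound is also poorly soluble in water and may precipitate in the agar. That makes the top dose uncertain, although the dissolved portion would probably still far exceed what MLKL inhibition requires.

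I would report “95% fewer soft agar colonies at a nominal 250 µM”, most likely reflecting off-target killing or growth arrest. It gives no figure for lost anchorage independence and does not justify MLKL xenografts. Repeat at roughly 0.1 to 5 µM alongside adherent colony assays with matched seeding density and exposure, and test MLKL knockout and rescue, including drug-treated knockout cells. An MLKL-dependent loss that is greater in agar than on plastic would justify animal work.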